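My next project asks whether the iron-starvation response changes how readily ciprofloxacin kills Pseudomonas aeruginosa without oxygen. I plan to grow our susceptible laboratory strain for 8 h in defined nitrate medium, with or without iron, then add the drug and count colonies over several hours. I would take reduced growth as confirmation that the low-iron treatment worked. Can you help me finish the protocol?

Replace that growth criterion with an RNA measurement. There is at least one strain in which anaerobic iron omission nearly arrests growth but leaves the starvation transcripts PrrF and pvdS close to baseline. Arrest can itself change antibiotic killing, so you could credit a response that never occurred. With the Fe(II)-binding protein calprotectin in replete medium, that strain grows better than under omission and induces both strongly. Labs have not all seen the same pattern, so settle it for your cells first.

1. Make the replete medium with 10 mM nitrate, 1 mM Ca, 5 µM Fe, 6 µM Zn, 0.3 µM Mn and 0.1 µM each of Cu and Ni.
2. Flush stoppered, acid-washed glass vials for 2 h with 5% CO2 in N2. Avoid plastic plates, where growth looks aerobic.
3. Use one preculture to start three conditions in triplicate at OD600 0.05: replete, no added iron, and replete with 10 µM human calprotectin heterodimer.
4. At 8 h and 37°C, measure PrrF along with feoB and phuR. Do not substitute cellular iron, pyoverdine, pvdA or antR repression, which can all miss the response.
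5. Check for raised nirS against an aerobic sample using your untreated replete vials, because calprotectin turns nir transcripts down.

For the killing assay, inject deoxygenated drug, express survival relative to each culture's starting count, and follow drug-free vials alongside. If you use calprotectin, include an arm with 5 µM heme as well. The protein binds other metals, so a difference should reverse with heme before you call it an iron effect. Heme also restores growth, so report growth rates beside the killing curves.

Stay with omission if it strongly induces PrrF, as it is cheaper and more specific. If only calprotectin induces it, run your killing curves with calprotectin.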